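Why should a yeast geneticist pass over the largest colonies? If a CRISPR plasmid uses the GAL1 promoter twice, those colonies tend to be poorly edited. The repeats probably recombine, removing the cutting machinery, and the relieved cells grow faster. More generally, what emerges from a period of growth may no longer contain what was put in.

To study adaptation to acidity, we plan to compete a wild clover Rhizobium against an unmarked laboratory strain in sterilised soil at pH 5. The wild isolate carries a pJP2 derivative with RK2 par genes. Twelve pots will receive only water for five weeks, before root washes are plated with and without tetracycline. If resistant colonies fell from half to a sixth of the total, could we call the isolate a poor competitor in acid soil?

Not on those counts alone, since nothing obliges the cells to keep an added element, and those without it can accumulate as they divide.

| Yeast | Rhizobium |
|---|---|
| Editing machinery | Marker plasmid |
| Colony growth | Weeks on roots |
| Cells with a deletion | Plasmid-free cells |
| Editing looks ineffective | The isolate looks weak |

The match has a limit. The yeast keep their selectable marker, whereas these bacteria would lose theirs and be scored as the rival. Colony size is no guide here.

About one in four wild isolates tested readily sheds this kind of plasmid, par genes notwithstanding. Inoculate the marked isolate alone into the same soil, plate without antibiotic at five weeks, and patch at least 100 colonies onto tetracycline. If some are sensitive, fingerprint the sensitive colonies from the mixed pots and reassign them. Only a decline that survives this correction shows poor competitiveness.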